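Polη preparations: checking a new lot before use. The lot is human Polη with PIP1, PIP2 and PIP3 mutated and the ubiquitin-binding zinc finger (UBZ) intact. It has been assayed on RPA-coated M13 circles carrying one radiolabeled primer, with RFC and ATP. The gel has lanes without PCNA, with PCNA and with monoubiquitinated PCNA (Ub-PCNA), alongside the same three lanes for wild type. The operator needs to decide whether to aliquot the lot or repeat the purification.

A good lot extends less with either clamp than without PCNA. Requiring "unchanged with PCNA" or "partly rescued by Ub-PCNA" would make you discard it. The loaded clamp apparently obstructs the primer end, and Polη needs PIP1 or PIP3 to overcome this. The UBZ cannot provide stimulation unless at least one PIP box remains.

1. Check that the reactions were close to 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, with 50 mM NaCl and 10 mM magnesium chloride, for 10 minutes at 30°C. Other protein ratios may change the inhibition.
2. Confirm that the no-PCNA signal is strong enough for a drop to show.
3. Choose one product length. In each lane, divide the signal beyond that length by the total signal, including unextended primer.
4. Divide each clamp lane's fraction by the same protein's no-PCNA fraction.
5. Judge catalytic activity by comparing the no-PCNA lane with a reference preparation.
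6. Confirm loading with wild type, whose ratio should exceed one with PCNA and rise further with Ub-PCNA.

Then act on the mutant's pattern.

| Observation | Action |
|---|---|
| Basal activity is normal and both ratios are below one. | Accept the lot. |
| All three lanes are equal. | Check clamp loading and signal saturation. |
| Either clamp stimulates. | Look for a sample mix-up or contaminating polymerase. |
| The no-PCNA lane is weaker than the reference. | Check protein concentration and catalytic activity. |

If you doubt the cause of a decrease, repeat without RFC. Inhibition that depends on loading should disappear. The obstruction is inferred, and the supporting evidence is limited and qualitative, so set numerical pass limits from replicates of your own verified preparations.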